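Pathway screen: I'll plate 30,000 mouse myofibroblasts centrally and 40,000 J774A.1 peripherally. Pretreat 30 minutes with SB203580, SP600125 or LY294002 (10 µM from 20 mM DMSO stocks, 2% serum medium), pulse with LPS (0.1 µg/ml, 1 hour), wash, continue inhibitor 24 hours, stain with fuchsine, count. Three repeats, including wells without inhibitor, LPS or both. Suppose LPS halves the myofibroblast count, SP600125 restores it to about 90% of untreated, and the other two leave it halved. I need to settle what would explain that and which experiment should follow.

The likeliest explanation is that the LPS-induced loss of myofibroblasts needs JNK signalling, the main target of SP600125. The next experiment should be a conditioned-medium transfer to find which cell needs it.

LPS-activated macrophages release TNF, nitric oxide and other mediators that can kill neighbouring cells or slow their division. JNK could drive production of those mediators, the myofibroblasts' response, or both, and the inhibitor reached both populations. The screen gives no evidence that p38 or PI3K is required.

Could DMSO account for the rescue? It is only 0.05%, and the two ineffective inhibitors carry the same amount, so it cannot explain the difference. The wells with inhibitor but no LPS will show whether SP600125 raises counts by itself.

For the follow-up, pulse macrophages with LPS with or without SP600125, wash, and collect medium over 24 hours, keeping the inhibitor where used. Transfer it to myofibroblasts alone, alongside medium from unstimulated macrophages. Because the drug travels with the medium, also add SP600125 to uninhibited, activated medium after collection. Rescue only when the macrophages saw the drug places its action in mediator production, while rescue by late addition places it in the myofibroblasts. If activated medium does nothing, look for a short-lived mediator or a need for contact. SP600125 also inhibits other kinases at 10 µM, so confirm the target with JNK-IN-8 or JNK knockdown in the implicated cell.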